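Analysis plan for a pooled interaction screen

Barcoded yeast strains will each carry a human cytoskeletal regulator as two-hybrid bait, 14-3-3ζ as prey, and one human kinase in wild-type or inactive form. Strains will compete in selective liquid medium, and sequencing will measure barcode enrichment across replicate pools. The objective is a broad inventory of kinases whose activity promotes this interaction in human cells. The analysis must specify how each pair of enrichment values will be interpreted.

The natural first analysis is to rank kinases by the ratio of wild-type to inactive enrichment and drop those near one. However, barcode enrichment still measures yeast growth, and two enriched forms can conceal a kinase whose activity matters elsewhere. The known example involves estrogen receptor α and 14-3-3β: inactive PAK5 sustains two-hybrid growth, while receptor phosphorylation and pull-down rise only with active PAK5 upon overexpression in HEK293 cells. Because its reach to other pairs is not established, we will assess our hits individually.

Hits will be called on reproducible wild-type enrichment. Those requiring activity and lacking detectable 14-3-3ζ binding will enter validation first. Those whose inactive forms also enrich will be retained with undetermined status.

As a working classification, we will express the bait in mammalian cells without added kinase or with each form at equivalent levels. The endpoints will be the phosphoprotein-to-total stain ratio of immunoprecipitated bait and, separately, bait capture by immobilized recombinant 14-3-3ζ. Kinases showing activity-dependent increases will join the candidate inventory regardless of their barcode ratio.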